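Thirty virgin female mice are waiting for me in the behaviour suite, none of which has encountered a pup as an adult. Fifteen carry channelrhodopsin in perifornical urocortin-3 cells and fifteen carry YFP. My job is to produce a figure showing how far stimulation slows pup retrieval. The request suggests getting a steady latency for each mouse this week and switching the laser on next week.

Steady latencies arise because a female learns parenting every time she meets pups. Even one laser-free first encounter can establish care that this stimulation no longer overrides, so the suggested week could erase my effect. I will keep everyone pup-naive, then run five-minute tests with the laser ON, OFF and ON, a day apart, identically in YFP controls. I will test the group-by-session interaction, censoring non-retrievers' latencies and expecting the deficit mainly in session three. Evidence for this order effect is limited, and piloting both orders would let me check it.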